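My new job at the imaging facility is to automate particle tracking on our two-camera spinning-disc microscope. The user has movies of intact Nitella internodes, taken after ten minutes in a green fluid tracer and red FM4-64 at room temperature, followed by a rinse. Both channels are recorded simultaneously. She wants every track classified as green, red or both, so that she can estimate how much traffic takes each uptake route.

Simultaneous cameras cannot fix staggered dye arrival. The wall may delay one tracer, giving single-coloured tracks even with just one route. I will request cells held in both dyes together on ice for about 45 minutes, washed cold, then warmed for 40. Cold suspends uptake while the dyes diffuse inward. After confirming recovery, I will compare dual tracks divided by all green-containing tracks against warm loading with the same chase. If green-only tracks largely disappear, staining or detection probably explains them. If they remain, longer loading and sensitivity checks come next.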